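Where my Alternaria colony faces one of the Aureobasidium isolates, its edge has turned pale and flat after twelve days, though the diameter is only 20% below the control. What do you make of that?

The Aureobasidium may be lysing that edge. Mycelium can die after it has spread, so diameter could undersell a useful isolate. But Alternaria gets much of its dark, velvety look from melanized conidia, so paling could also just mean suppressed sporulation.

To tell, photograph the plate, then move equal plugs from the pale edge, far edge and control to fresh agar, avoiding the yeast. No regrowth once the controls have grown well suggests killing, unless Aureobasidium emerges and could still be suppressing it. Normal dark growth means the effect was reversible, and persistently pale growth suggests a stable sector. Also take three 5 mm plugs from each position, vortex each in 1 mL of 0.05% Tween and count conidia.

Then there are three causes worth separating:

1. A diffusible compound is likeliest if the change begins before contact. Grow the Aureobasidium on cellophane over agar for four days, lift it off and add an Alternaria plug. Pale growth shows that the medium has been altered.
2. Nutrient depletion or a pH shift can look the same, especially by day twelve. Check the agar with pH paper, and repeat the cellophane test with buffered medium or nutrients added back. Recovery points to these causes.
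3. Ordinary crowding is possible, though unlikely if edges facing your other isolates stay dark. Pair Alternaria with itself and with an inactive yeast, which alone might reduce growth by 20%.

Next time, measure the radius toward the yeast, since diameter dilutes a one-sided effect, and add a second Alternaria strain, since killing can be strain-specific. If regrowth or spore counts are clearly down, take this isolate on to leaves or fruit.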